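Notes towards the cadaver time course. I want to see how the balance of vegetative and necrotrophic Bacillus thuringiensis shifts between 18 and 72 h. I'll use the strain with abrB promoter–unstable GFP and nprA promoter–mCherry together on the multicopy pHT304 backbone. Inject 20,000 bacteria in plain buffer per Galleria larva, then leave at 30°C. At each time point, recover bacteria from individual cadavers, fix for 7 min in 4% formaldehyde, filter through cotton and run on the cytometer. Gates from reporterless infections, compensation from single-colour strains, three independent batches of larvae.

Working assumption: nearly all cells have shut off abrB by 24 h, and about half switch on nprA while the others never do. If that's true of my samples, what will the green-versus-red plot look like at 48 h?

The two reporters record different things. Unstable GFP follows recent abrB activity, and a day after shutoff is ample for it to decay. Stable mCherry persists in cells that have activated nprA, especially once division slows. Cells that shut off abrB without activating nprA will therefore have neither colour.

Plasmid loss without antibiotic could also produce dark cells, but pHT304 is generally stable in B. thuringiensis. Expansion from 20,000 to roughly 10⁸–10⁹ bacteria takes about 12–16 doublings. Even a pessimistic 1% loss per generation would leave only around 15% plasmid-free, whereas explaining half would take roughly 5%. Copy-number variation should mainly broaden the red peak rather than split it. Comparing colony counts with and without erythromycin would check retention.

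At 48 h, the plot should show two main populations of roughly equal size, both at background on the green axis. One will be red-positive, and the other will sit in the double-negative corner, overlapping the reporterless control. Green-only and double-positive events should be scarce. The dark population is the expected result of the assumption, although fluorescence alone will not establish its viability or physiological state.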